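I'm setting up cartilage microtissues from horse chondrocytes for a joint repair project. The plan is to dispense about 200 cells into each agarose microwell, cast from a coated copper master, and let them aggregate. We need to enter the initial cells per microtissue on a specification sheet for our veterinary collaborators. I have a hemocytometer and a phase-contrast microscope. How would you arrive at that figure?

Writing "200" straight from the suspension count could credit each microtissue with cells that never entered it. Copper-cast agarose can retain about a tenth to a half of seeded cells on its walls, largely for days, and a coating is no guarantee against this. Your chondrocytes may behave differently, so measure their loss instead of borrowing that range.

On seeding day, count a few trial dispenses to learn what a well really receives. Then fill about five wells reserved for checking. Two hours or so later, work the focus down from the opening to the base of each and count the cells lying outside the cluster. Do so again the next day.

Calculate initial cells per microtissue as cells delivered minus cells outside. If practically none are outside, the delivered figure is fine. If a large share stays stranded, try air-formed agarose wells next to your present ones and compare collection.

Put "cells seeded, upper limit" on any early draft. On the final sheet, list cells seeded, cells in the starting aggregate, and the time of the count.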